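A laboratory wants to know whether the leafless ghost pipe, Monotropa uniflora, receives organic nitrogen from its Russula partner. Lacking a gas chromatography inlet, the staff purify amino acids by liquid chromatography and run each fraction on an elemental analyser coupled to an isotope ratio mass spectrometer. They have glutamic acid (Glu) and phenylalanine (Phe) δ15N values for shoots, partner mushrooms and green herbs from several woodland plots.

These values arise as nitrogen passes through two organisms. The fungus raises Glu δ15N and leaves Phe nearly unchanged. The plant then raises Phe by roughly 10–20‰ while Glu barely moves, possibly because phenylpropanoid synthesis preferentially deaminates light Phe. The pattern lies in the tissue, whichever instrument reads it.

**1. Why would trophic position mislead this laboratory?**

TP = (Glu − Phe + 8.4)/7.6 + 1 assumes that Phe preserves the source value. Here the two rises cancel on subtraction, so a plant fed by fungi can score around 1 or lower, like an autotroph.

**2. What should the staff do instead?**

- Use replicate plots of about 2 × 2 m, each containing ghost pipe and several autotrophs.
- Select young, fungus-free shoots at one stage, since lignified stalks may read a few per mil higher.
- Collect whole chromatographic peaks, because partial collection can shift δ15N.
- Calculate ε = δ15N(target) − mean δ15N(plot autotrophs) separately for Glu and Phe. This step matters most.
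- Calculate plant minus fungus for each amino acid, preferably using pure fungal tissue. Heavily colonised roots are a rough substitute. Failing both, use autotroph Glu + 6.5‰ and autotroph Phe − 0.7‰, which adds no independent evidence.

**3. What would support uptake, and how firmly?**

Both ε values should be positive beyond the variation among references, and Phe should be more enriched than Glu relative to the fungus. With ectomycorrhizal partners, about 15‰ for each ε is a rough guide, and εPhe need not exceed εGlu.

Evidence for the fungal offsets is thin, the mechanism is untested, and comparing stalks with leaves adds uncertainty. Check that the mushrooms have a TP of roughly 2–3, and compare the conclusion with bulk δ13C, δ15N and nitrogen concentration. The pattern shows neither carbon transfer nor degree of dependence, and proving nitrogen transfer requires tracers.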